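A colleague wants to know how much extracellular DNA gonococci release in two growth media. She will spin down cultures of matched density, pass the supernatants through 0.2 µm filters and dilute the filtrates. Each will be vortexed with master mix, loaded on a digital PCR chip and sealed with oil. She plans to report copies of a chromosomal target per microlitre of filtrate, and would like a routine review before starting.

The thing to establish is whether any whole cells will meet the master mix. PCR reagents lyse N. gonorrhoeae, so premixing an unfiltered culture risks making cellular DNA look like free DNA. In an assay meant to tell the two apart on the chip, that would be a reason to load the suspension first, followed by mix and oil.

Here, centrifugation and filtration remove the cells before any reagent is added. The DNA entering the tube is already extracellular, and loading it separately would protect nothing. Premixing also distributes the template evenly, as the counting statistics require.

She should choose dilutions that leave a good share of wells negative, and carry a blank of each uninoculated medium through the same filtration. Mean copies per well equal −ln(1 − p), where p is the positive fraction. Dividing by the well volume and multiplying by the total dilution, including dilution into the mix, gives the concentration in the filtrate.

The plan is sound, and she should go ahead with her usual premix.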